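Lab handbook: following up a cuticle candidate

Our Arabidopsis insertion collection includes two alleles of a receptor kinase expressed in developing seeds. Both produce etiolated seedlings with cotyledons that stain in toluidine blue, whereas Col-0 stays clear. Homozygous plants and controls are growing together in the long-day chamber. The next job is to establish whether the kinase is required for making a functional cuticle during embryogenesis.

1. Test embryos directly, because seedling leakage can originate after germination.
2. Stain a Col-0 age series to find fully expanded, undried embryos that exclude dye. Exclusion only begins around mid torpedo, although the cuticle looks continuous earlier.
3. Dissect all genotypes at that expanded stage, since delay can mimic a defect. Reject injured embryos, because wounds admit dye.
4. Apply 0.05% toluidine blue with 0.4% Tween 20 for one minute, then rinse five times to remove free dye.
5. Score many embryos against Col-0, since only about half may reveal a real defect.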